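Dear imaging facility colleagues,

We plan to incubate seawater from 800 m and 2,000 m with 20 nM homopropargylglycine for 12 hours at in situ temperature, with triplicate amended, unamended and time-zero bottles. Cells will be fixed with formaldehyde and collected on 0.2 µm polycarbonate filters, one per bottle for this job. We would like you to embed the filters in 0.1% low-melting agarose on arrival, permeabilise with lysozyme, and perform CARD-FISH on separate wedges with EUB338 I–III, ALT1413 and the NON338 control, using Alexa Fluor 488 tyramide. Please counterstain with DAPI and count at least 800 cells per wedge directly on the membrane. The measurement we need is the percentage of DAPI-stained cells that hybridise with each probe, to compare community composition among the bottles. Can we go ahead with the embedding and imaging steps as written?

Your result is a ratio of probe-positive to DAPI-stained cells, so my concern would be anything that makes cells easier to lose or detect in one set of bottles. Cells incubated for 12 hours may hold more ribosomes than those fixed at time zero, which with directly labelled probes could pass for a change in composition. Tyramide amplification should largely remove that effect, because even ribosome-poor cells usually become bright enough to score. Confinement and decompression may also favour Alteromonas, but your unamended bottles share that history, and the time-zero bottles will reveal the shift.

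The homopropargylglycine made me consider whether the agarose would obstruct a later step. It could if you needed to lift cells off the membrane for sorting or transfer, but you are counting them where they lie. Here embedding simply helps retain cells through the lysozyme treatment and washes. You have not requested a click reaction, and the incorporated amino acid is not fluorescent, so amended cells should bring no extra signal into the Alexa Fluor 488 channel.

Between depths, the share of archaea may well change, and lysozyme opens them poorly. However, both of your specific probe sets target bacteria, and DAPI enters fixed archaea without that help. They will therefore count in the denominator, as they should for the percentage you define, and I would expect EUB338 totals well below 100%. Any bottle with more background from endogenous peroxidases or sticky particles should show it on its own NON338 wedge.

Counting 800 cells gives a sampling error of about one percentage point for a group making up 10% of the community. ALT1413 estimates will be proportionally rougher where those cells are rare, but a substantial enrichment should be clear, and the triplicates capture variation among bottles. One filter also provides enough material for all three wedges.

I am confident that these steps suit the measurement you need, so yes, please go ahead as written.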